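A cancer vaccine screen is meant to find which of a tumor's self-antigens can rouse killer T cells. In mice, those cells can keep multiplying for weeks after the response to the vaccine's carrier usually peaks, so sampling at that peak can discard a good candidate.

Or consider measuring how the drug illudin S hinders DNA copying. A sensitive mutant looks almost normal straight after treatment, and slows clearly only hours later, probably because the drug needs activating. In both cases, an effect still on its way is recorded as missing.

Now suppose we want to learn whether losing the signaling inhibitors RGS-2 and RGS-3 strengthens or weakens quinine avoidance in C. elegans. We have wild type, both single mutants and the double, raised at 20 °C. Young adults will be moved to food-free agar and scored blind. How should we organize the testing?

Moving the worms starts a clock, as the injection and the drug did, and four genotypes needn't keep pace. Choose a wait that suits the quickest, and the slowest will seem unresponsive. These worms add something neither example predicts: they pass from looking defective to looking hypersensitive. The singles get there by 30 minutes and the double at 45 to 60, so a half-hour test can give the wrong direction.

So test every genotype at 10, 30, 45 and 60 minutes, using separate animals, with buffer, 1 mM and 10 mM quinine. Include wild type each time, because its avoidance declines too. Plot mutant minus wild type, and go beyond the hour if a curve is still climbing.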